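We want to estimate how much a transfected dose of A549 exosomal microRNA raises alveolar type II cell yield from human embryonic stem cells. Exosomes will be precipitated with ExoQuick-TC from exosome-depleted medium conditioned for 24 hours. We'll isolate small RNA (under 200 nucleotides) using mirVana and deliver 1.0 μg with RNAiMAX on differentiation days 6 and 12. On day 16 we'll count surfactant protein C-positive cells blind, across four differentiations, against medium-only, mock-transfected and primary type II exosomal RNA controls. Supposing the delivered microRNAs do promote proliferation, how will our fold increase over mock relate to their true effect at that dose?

Mock transfection accounts for the reagent and handling, while blind counts across four differentiations limit scoring bias and show batch variation. Could exosomal messenger RNA carry over and drive proliferation itself? That would require intact, translatable transcripts in useful amounts. Exosomes contain little full-length message to begin with, and selecting RNA under 200 nucleotides removes most of that. The fragments that remain generally cannot produce functional protein, so any contribution should be negligible beside a microgram of small RNA delivered twice. Your fold increase over mock should therefore be a fair estimate of the true effect on day 16 type II cell yield at that dose, within the variation between differentiations.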